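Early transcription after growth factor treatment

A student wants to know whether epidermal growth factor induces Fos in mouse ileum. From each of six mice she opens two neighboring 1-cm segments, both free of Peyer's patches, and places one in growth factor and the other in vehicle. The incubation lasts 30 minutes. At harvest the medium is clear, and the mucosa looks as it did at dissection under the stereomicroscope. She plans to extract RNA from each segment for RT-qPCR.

Before choosing what to lyse, ask whether the cells that met the stimulus are still on the tissue. During overnight culture, ileal villi detach and carry their epithelium and immune cells into the medium. They can take the entire detectable response with them, while the remaining wall still gives plenty of RNA and normal reference values. Such cultures require the shed villi to be spun down and extracted as a separate sample.

This incubation lasted half an hour, and both mucosa and medium are unchanged. The villi are still on the segment, so the student's plan is correct. She should proceed as follows.

1. Put the plate on ice, handling treated and vehicle wells alternately so that their exposure times match.
2. Lift out each segment and rinse it gently in cold PBS.
3. Homogenize the whole segment immediately in lysis buffer.
4. Extract the RNA, treat it with DNase, and check its yield and integrity.
5. Reverse-transcribe equal amounts, then measure Fos and a stable reference gene.
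6. Calculate ΔCq = Cq(Fos) − Cq(reference) for every segment.
7. Within each mouse, calculate fold change = 2^−(treated ΔCq − vehicle ΔCq). Test the six paired ΔCq differences, counting each mouse once.

Her pairing is also sound. Villi from segments bearing a Peyer's patch can respond more strongly to some stimuli, so treated and control pieces should be of the same type, and hers are all free of patches.

She can report the result as the response of the whole ileal segment at 30 minutes. If Fos does not rise, the sensible next steps are the ordinary ones of verifying the growth factor's activity and trying other doses or times.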